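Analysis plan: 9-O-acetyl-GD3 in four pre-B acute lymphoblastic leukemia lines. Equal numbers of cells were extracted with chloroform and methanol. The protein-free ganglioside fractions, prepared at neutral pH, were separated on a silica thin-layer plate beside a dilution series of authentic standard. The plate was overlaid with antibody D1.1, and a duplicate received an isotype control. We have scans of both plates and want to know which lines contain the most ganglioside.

The material on these plates is a protein-free lipid fraction. That matters because D1.1 also detects numerous proteins in pre-B leukemia lysates, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Signal from a lysate or a stained cell therefore cannot be assigned to the ganglioside alone. Here the proteins were removed before the antibody was applied, so the usual reading of the overlay holds. Preparation at neutral pH also protected the alkali-sensitive O-acetyl group.

We will identify 9-O-acetyl-GD3 as the D1.1-reactive band that migrates with the standard and is absent from the isotype plate. We will integrate that band in each lane, subtract local background and convert the intensity to an amount using the standards on the same plate. Any sample outside the usable range of the curve will be rerun at a different loading.

Each amount will be divided by the number of cell equivalents loaded. We will rank the four lines on that value and report it as ganglioside recovered per million cells.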